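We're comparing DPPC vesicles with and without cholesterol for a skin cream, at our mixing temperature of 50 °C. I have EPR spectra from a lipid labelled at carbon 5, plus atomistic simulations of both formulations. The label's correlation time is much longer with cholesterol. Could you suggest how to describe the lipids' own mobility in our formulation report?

Reporting that the lipids slow equally would probably be wrong. In fluid DPPC simulations, the label slows roughly twofold, while upper chains gain substantial order with little change in time. The speed-up predicted by a constant-diffusion cone is absent too.

Track the unit normal u to both host carbon-5 C–H bonds. Fit ⟨[3(u(0)·u(t))² − 1]/2⟩, once it levels off, to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². State order S and time wτ1 + (1 − w)τ2 separately. Labs disagree here, so check your formulations by NMR relaxation.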